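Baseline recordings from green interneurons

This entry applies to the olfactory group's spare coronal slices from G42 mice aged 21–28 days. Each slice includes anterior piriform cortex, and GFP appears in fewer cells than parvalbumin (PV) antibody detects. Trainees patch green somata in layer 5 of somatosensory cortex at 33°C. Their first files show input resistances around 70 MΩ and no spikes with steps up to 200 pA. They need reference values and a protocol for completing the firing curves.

A hasty report would call these cells unexcitable, when the steps have probably just stopped below threshold. Cell identity becomes a concern when a line labels sparsely outside the region where it was characterized, as with the adapting G42 cells of piriform cortex. These recordings are from neocortex, where G42 is established as marking a subset of fast-spiking PV cells. Use the standard values.

1. Expect roughly 65 MΩ, 0.4 ms spike half-widths and maximum rates around 200 Hz. The measured resistance already fits.
2. Measure passive properties with −50 pA pulses. Voltage change equals current times resistance, so this gives a suitably small 3.5 mV deflection.
3. Increase depolarizing current in 50 pA increments toward 1 nA, and further if the rate is still rising, because rheobase is often several hundred picoamperes. Refine the increments near the first spike.
4. Sample at 50 kHz and balance the bridge, since spikes are brief and large currents magnify electrode errors.
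5. Apply the usual recording quality criteria and report the cells as neocortical G42 interneurons. No additional identity experiments are needed.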